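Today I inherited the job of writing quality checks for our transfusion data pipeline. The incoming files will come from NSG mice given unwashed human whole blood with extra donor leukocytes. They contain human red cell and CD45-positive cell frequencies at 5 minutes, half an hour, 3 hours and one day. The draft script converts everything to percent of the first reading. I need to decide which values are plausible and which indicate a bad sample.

My first instinct is to reject anything over 100%, since nobody adds cells after injection. That rule would discard the expected biology. The first reading comes after many human cells have been sequestered, and with this product they seem to reenter the blood. Red cells should therefore tend to exceed baseline at 3 hours before becoming scarce at one day. Leukocytes may be up severalfold at half an hour.

I will neither cap values nor require an early fall. There is too little evidence to set a ceiling on the rise.

A useful check needs an independent reference. I will ask the bench team to spike each dose with about 20 µl of washed fluorescent mouse red cells, verify their signal, and run the mixture before injecting. The script will flag unstable tracer and accept human increases when the tracer is steady. Alongside both existing frequency columns, it will output recovery as (human/tracer in the sample) ÷ (human/tracer injected).

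Frequent pilot samples starting at minute one will show where our own low point lies.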